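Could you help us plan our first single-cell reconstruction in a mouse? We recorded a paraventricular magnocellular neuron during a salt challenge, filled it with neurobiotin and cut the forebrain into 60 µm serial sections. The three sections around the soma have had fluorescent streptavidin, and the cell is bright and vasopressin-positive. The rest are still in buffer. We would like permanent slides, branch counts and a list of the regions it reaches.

Above all, name no process until you have followed it to its end. In rats, these cells can have two to four axon-like processes, so stopping at one inflates dendritic counts and hides targets. That evidence comes from few cells, mainly by light microscopy, so check whether it holds in your mouse.

1. Complete all fluorescence work, including vesicular glutamate transporter 2 (vGluT2) on possible axons. Streptavidin already occupies the tracer, so give the treated sections biotinylated peroxidase alone (1:100) overnight, then complete avidin-biotin complex for an hour, then diaminobenzidine. Otherwise handle sections alike to keep shrinkage even.

2. Screen alternate sections outward until the label ends, then process the skipped ones. Allow for a span exceeding a millimeter.

3. At 100×, inventory everything leaving the soma and proximal dendrites, including in neighboring sections. Several processes may share one starting point. Trace them all.

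4. Sort the non-dendritic processes. Main axons, possibly two, are beaded and curve past the fornix toward the median eminence. Collaterals branch from them, sometimes close to the soma. Additional axon-like processes arise independently and contain vGluT2, travel far at constant diameter, or ramify into many thin strings of beads. Beading alone is not enough, so give short beaded offshoots of dendrites their own color and leave them unclassified.

5. Inspect the preoptic area, amygdala, lateral habenula and the route beside the third ventricle toward the suprachiasmatic nucleus.

6. Where a fiber vanishes at the fornix, stria medullaris or internal capsule, search that tract and its targets for returning label. Draw the gap and call the connection inferred.

7. Photograph each origin through focus, since tracer can enter a touching neuron's process without revealing its soma. Accept continuous tubes and reject the dots of endogenous biotin.

8. Report axonal origins and branch points per class, with and without ambiguous processes. Filling is incomplete, so these are minimums. Without confirmed initial segments, write "axon-like."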